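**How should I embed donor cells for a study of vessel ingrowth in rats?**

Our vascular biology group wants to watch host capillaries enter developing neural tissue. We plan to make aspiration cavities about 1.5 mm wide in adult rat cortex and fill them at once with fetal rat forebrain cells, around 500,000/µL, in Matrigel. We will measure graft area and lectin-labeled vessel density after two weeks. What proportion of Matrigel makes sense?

Try resuspending in a cold 1:4 blend of Matrigel and medium. Although probably below the 3-4 mg/mL normally recommended for firmness, it can set with crowded cells in a small cavity. More matrix is poor insurance, as 1:2 and 1:3 invite inconsistent grafts separated from the wall. Given your interest, include 1:5, which tends to produce smaller grafts but may admit more vessels. This advice comes from limited mouse work with mixed results across labs, so titrate 1:3, 1:4 and 1:5 in your rats, judging fill separately from vessel density relative to the unoperated hemisphere.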